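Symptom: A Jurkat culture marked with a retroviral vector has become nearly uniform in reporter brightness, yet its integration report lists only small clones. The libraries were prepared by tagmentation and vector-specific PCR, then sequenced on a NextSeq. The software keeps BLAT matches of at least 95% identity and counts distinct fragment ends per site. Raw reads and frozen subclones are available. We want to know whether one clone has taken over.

The telling detail is the 95% cutoff applied to a cell line whose genome may differ locally from the reference. One clone's reads share a flank, so they can all be rejected together, even when that clone dominates. Tagmentation does nothing to prevent this.

**Remap first.** Run BWA-MEM with no whole-read identity requirement. Demand an exact match at the first three genomic bases, at least 60 aligned bases, and high mapping quality for reads in repeats. List ambiguous hits separately, since clustering them can invent large clones. Merge positions within about seven bases and inspect any newly prominent site.

**Then recount.** Tagmentation also offers a limited number of fragment ends, which a large clone can exhaust. Compare each site's fragment fraction with its read fraction. A much lower fragment fraction suggests saturation, although PCR can bias reads. In future, include unique molecular identifiers (UMIs) in the adapter and divide each site's distinct UMIs by the total across sites.

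**Verify the fix.** These failures are documented in only one line. Check that subclones with k independently measured copies show k major sites near 1/k.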